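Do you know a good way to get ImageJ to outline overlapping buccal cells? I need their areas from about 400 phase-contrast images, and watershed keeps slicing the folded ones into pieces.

I'd switch to Cellpose for the outlines and keep Fiji for measuring. Binary watershed splits objects at indentations, so it can't distinguish a folded cell from two touching ones, and phase halos make the initial threshold unreliable too.

1. Decide what counts as measurable. Folded cells underestimate true area, and Cellpose gives each pixel to only one cell, so overlapping cells get truncated. I'd measure only flat cells with a complete visible boundary.

2. Try the default whole-cell model in the Cellpose GUI on about ten representative images. Set the diameter to your typical cell width in pixels, usually the equivalent of 50 to 70 µm for buccal cells.

3. If it still splits cells along creases, correct the masks on 10 to 20 images and train on those. Outline folded cells whole so that it learns to ignore the crease, and exclude them afterwards.

4. Run the whole folder and save the outlines as ImageJ ROIs. A short Fiji macro can then open each image with its ROI set, apply your scale and pause for review.

5. Delete folded cells, clumps and cells touching the image edge, ideally blind to group, then measure. Where both outlines remain visible through an overlap, redraw them with the polygon tool, since the ROI Manager allows overlapping selections.

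6. Compare about 50 cells from images outside the training set against hand tracings, looking for a consistent bias from the halo. Record the fraction excluded per sample too, since larger cells may fold or overlap more often.

If you need to stay within ImageJ, skip watershed. Apply a variance filter with a radius of 2 to 5 pixels, threshold, fill holes, and keep isolated cells by area and solidity, starting around 0.9. If you only need a mean per donor, tracing 30 to 50 randomly chosen cells each may be quicker for a small study.

For future slides, a more dilute, well-dispersed suspension will prevent most overlaps.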